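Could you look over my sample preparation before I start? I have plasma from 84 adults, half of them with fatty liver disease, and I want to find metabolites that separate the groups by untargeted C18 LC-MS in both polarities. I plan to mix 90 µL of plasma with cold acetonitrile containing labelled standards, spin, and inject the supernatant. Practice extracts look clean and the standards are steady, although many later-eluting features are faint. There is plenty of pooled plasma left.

Many hydrophobic metabolites in plasma travel bound to carrier proteins. Direct precipitation can give weak, variable signals, probably because these compounds go down with the pellet, although that explanation is unproven. Standards added with the solvent have not equilibrated with protein and may miss the loss.

I would bring the plasma to 1% (v/v) formic acid before it meets acetonitrile. Lower concentrations fall short, and acidifying the finished extract will not recover the signal.

1. Add 10 µL of 10% aqueous formic acid to 90 µL of plasma.
2. Vortex for 30 seconds and hold on ice for a short, fixed time.
3. Add 400 µL of cold acetonitrile, vortex, and chill for 30 minutes.
4. Spin at 16,000 × g for 15 minutes at 4 °C and collect the supernatant.

Treat blanks and pools identically. Expect stronger signals in both polarities and better reproducibility mainly in positive mode. The evidence is limited, so first extract five pool aliquots each way. Switch the whole study if intensity and precision improve and your priority analytes survive.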